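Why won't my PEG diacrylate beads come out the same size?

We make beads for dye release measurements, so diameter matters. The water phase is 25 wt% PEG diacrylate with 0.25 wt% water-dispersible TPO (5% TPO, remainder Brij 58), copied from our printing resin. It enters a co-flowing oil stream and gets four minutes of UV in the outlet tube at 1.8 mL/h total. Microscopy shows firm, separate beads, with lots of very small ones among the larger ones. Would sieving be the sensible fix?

Sieving would discard much of each batch and leave the likely cause in place. Look at your nozzle. If a thread of liquid extends downstream before breaking, you are jetting. Your resin recipe supplies about 0.24 wt% surfactant along with the TPO, which weakens the interfacial tension that lets drops detach one by one. Uniformity can be lost at just 0.1 wt% of this powder, however well the mixture prints.

Make films with 0.1, 0.01 and 0.001 wt% powder, measure their gel times by photorheology, and pick the most dilute one that gels every time. Do not dilute the PEG diacrylate, because concentrated monomer helps you get away with little initiator.

Next, give the droplets at least ten times that gel time, starting around 20 minutes. Illuminated volume equals flow times exposure, so you need 0.6 mL, five times what you have. Adjust the flows until dripping is steady, and aim for a diameter coefficient of variation below 10% on roughly 100 beads in oil.

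The pairing of 0.001 wt% with 20 minutes suits 25 wt% N-acryloyl glycine and may not transfer to your material, so follow the acrylate bands by FTIR. If conversion is low, try longer exposure first. A weak lamp or heavy oxygen ingress may still require more powder.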